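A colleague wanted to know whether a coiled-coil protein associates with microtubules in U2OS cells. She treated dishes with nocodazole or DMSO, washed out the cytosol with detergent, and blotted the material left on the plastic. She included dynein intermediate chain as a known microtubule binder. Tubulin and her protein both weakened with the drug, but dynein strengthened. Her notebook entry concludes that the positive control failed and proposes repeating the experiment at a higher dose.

A higher dose is unlikely to help, because dynein is the wrong control. The plastic retains nuclei and other insoluble structures, and these also respond to nocodazole. Each band therefore follows this balance:

Measured change = gain on other retained structures − loss from microtubules.

Nocodazole sends dynein to the nuclear envelope, where it resists detergent, so its band can strengthen while tubulin disappears. Dynactin, BICD2 and LIS1 rise too, although their relocation is partly inferred. None should serve as a loading control or as proof of microtubule loss.

She should reprobe for EML4 or MAP4. If that marker falls with tubulin, the treatment worked, and reproducible loss of her protein suggests microtubule association.

She should then stain for her protein and dynein in DMSO and nocodazole, both before and after extraction. Filaments that vanish with the drug would support her candidate, while a nuclear rim that brightens and survives extraction would explain the dynein band. This check matters because the fractionation evidence comes from one human cell line, and her cells may differ.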